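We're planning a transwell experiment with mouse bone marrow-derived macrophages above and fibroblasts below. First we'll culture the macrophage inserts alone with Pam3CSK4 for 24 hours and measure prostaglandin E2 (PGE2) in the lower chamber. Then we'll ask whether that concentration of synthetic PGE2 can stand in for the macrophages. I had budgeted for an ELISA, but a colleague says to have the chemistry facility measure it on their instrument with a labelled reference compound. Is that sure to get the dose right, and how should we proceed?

It isn't guaranteed, but you can test it. The facility's method, isotope-dilution LC-MS/MS, does measure PGE2 separately from related lipids. Its accuracy in these supernatants has not been compared with ELISA's against known concentrations.

Relying on ELISA alone risks giving the fibroblasts too much. With your cells and stimulus, one supposedly specific kit can read notably higher than LC-MS/MS, and an insert offers no protection from that. The antibody may be picking up other cyclooxygenase products, or the assays may be calibrated differently. Results aren't uniform across labs, so see whether your system has the gap.

1. Collect lower-chamber medium from three or four stimulated cultures. Divide each between the two methods and snap-freeze immediately.
2. Collect medium from stimulated inserts treated with indomethacin. Leave half as it is, and spike half with verified PGE2 near your sample level. Divide and freeze these too. Losing the signal with indomethacin doesn't demonstrate specificity, since the related lipids fall as well.
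3. Have the facility add 2.1–2.9 ng of deuterated PGE2-d4 per 1 mL of sample before extraction.
4. Ask them to confirm that the chromatography resolves PGE2 from PGD2, which has the same mass, and to quantify the PGE2/PGE2-d4 ratio against a standard curve run alongside.
5. Run your ELISA on the matching portions.
6. For each method, compare the spiked minus unspiked value with the amount you added. If either is off, recalibrate it with verified PGE2 in matching medium and repeat. Until then, describe ELISA values as immunoreactive prostaglandin and use them only for the direction of large changes.

Once both methods read the spike correctly, look at the stimulated samples. If they agree, carry on with ELISA for this kit, cell type and treatment. If ELISA is consistently higher, dose the fibroblasts at the LC-MS/MS concentration.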